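A dark deposit of Deep Space Black shows that a tissue section has been tagged with biotin. Such sections are often discarded, because the avidin used in staining should block later capture of the tagged proteins. After hot detergent extraction, however, they give profiles much like unstained ones, probably because avidin unfolds and releases the biotin.

Similarly, the detergent Empigen is supposed to break all but direct or crosslinked contacts between proteins and RNA. The exon junction complex, which clamps around spliced RNA, withstands it, so even an indirectly attached subunit brings the RNA down. In both cases, a treatment's reputation is a poor guide to the fate of a firmly held signal.

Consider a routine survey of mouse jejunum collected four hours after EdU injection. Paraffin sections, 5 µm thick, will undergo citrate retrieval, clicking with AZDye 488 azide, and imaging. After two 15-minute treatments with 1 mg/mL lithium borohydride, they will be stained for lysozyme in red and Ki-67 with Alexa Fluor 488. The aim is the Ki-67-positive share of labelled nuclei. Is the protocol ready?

The protocol presumes that an anchored label will vanish, and such labels often don't. The clicked dye corresponds to the biotin or the clamped complex, and borohydride to the detergents, although no common mechanism is implied. There, survival rescues a measurement. Here it corrupts the next one: EdU reappears in the Ki-67 image and drives apparent co-expression toward 100%, whatever the cells are doing.

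The protocol therefore needs changing. For unknown reasons, clicked AZDye 488 remains strong after both treatments, even though Alexa Fluor 488 on antibodies bleaches readily. Leave green to EdU and detect Ki-67 in far red. If Ki-67 must be green, image it first, bleach, confirm that it has disappeared, and only then click. Prior borohydride does not noticeably weaken the reaction.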